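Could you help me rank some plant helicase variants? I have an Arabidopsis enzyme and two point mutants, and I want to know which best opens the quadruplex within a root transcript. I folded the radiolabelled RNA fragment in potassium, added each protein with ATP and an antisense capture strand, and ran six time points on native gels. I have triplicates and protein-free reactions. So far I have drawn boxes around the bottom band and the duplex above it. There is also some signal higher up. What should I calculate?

Draw a box around that higher signal too, and rank the proteins by how they deplete the intramolecular band. The upper material may be quadruplex built from several RNA strands. Once opened, those strands make exactly the duplex you are measuring, so your best duplex producer might never open the fold you care about.

First establish which band is which. Load folded RNA by itself, preformed duplex and a sample annealed in lithium. From the bottom, expect intramolecular quadruplex (M), duplex (D) and intermolecular quadruplex (H). Lithium should weaken H, and if H appears without protein, it cannot be bound helicase.

Next, total the RNA signal in each lane, including the zero points and controls: T = M + D + H, plus any additional species. Plot m = M/T, d = D/T and h = H/T over time for each protein and for capture strand alone. With only your two boxes, conversion of H into D would make M's share shrink even if M were untouched.

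Your ranking should rest on U(t) = 1 − m(t)/m(0). Work out the equivalent for h separately. Use the triplicates to test whether m declines and whether that decline exceeds the protein-free one. Any variant that leaves m level gets the verdict "no detectable intramolecular unfolding". Try it on a weaker, two-tetrad quadruplex to see whether it is active.

Then fit whichever fractions decline to f(t) = c + A·exp(−kt), and tabulate each apparent k beside that species' initial share. See which loss matches duplex growth in amount and pace. Together the losses must equal the gain, so the split is what informs you.

Your proteins may well open both forms, as there is little evidence on how often helicases discriminate. Bear in mind that RNA which refolds before capture goes unseen, and that any exchange between the forms makes these net losses.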